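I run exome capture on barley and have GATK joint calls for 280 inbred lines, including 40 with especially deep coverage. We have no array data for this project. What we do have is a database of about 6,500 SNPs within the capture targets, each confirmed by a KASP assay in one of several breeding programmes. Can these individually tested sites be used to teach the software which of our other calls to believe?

Yes, provided you first screen them on their annotations in your capture data. A working KASP assay shows that the variant is real, but captured reads at that site can still come from paralogues or favour one strand. Variant quality score recalibration (VQSR) would learn those patterns as acceptable. Its sensitivity target would also force the cutoff low enough to keep nearly all such sites, together with the many artifacts resembling them. Extra training data cannot cancel that obligation while they remain in the truth set.

1. Retrieve the annotated records at the KASP positions from your unfiltered joint calls.
2. Delete records with QD < 2, FS > 60, MQ < 40 or SOR > 3. Plot the annotations first, because capture can shift their distributions, and count the markers you retain.
3. Declare only these markers as training and truth. For 95% confidence, Q = −10 log10(1 − 0.95) gives a prior near 13.
4. Run VariantRecalibrator on all raw SNPs with QD, FS, SOR, MQ, MQRankSum, ReadPosRankSum and InbreedingCoeff. Whole-genome analyses would include DP, but capture depth varies too much with bait efficiency.
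5. Filter at 99.9% sensitivity.
6. For comparison, also filter with fixed thresholds and with VQSR on the unscreened list. Exclude SNPs present in all three results.
7. Make a benchmark from the 40 deep lines, requiring SNPs to pass hard filters and have complete genotypes, a minor allele count of at least two and heterozygosity no higher than 20%.
8. Compare each remainder's principal component clusters and linkage disequilibrium decay with the benchmark's. Tighten the tranche if clusters blur or decay is too fast.

These checks are indirect, but they matter because evidence for the procedure is sparse and may not carry over to capture. If too few markers survive to fit a stable model, use ordinary hard filtering.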